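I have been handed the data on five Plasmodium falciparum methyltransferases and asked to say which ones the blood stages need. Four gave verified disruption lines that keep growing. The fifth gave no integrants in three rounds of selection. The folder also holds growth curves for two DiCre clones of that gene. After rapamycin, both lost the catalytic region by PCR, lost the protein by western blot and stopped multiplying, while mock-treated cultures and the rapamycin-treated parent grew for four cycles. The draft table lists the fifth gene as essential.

Empty selections arise in two ways: either the disruption kills the parasite, or the construct never produces a selectable integration at that locus. A technical fault comes back in every round, so three rounds cannot separate these explanations. In a family with few essential members, such faults can account for most of the failures. If empty dishes were all I had, I would write "undetermined" and ask for a conditional knockout.

Here, though, that experiment is already in the folder. The DiCre clones were alive and growing before the gene was removed, and its removal was confirmed at both the DNA and protein levels. Their arrest therefore cannot reflect trouble getting a construct in. The two clones agree, and the treated parent shows that rapamycin itself did not stop growth.

I will keep the draft's call. The fifth gene goes in as "Essential for asexual growth under our culture conditions", with conditional excision cited as the evidence. The other four go in as "Dispensable in vitro", with their growth rates listed separately.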